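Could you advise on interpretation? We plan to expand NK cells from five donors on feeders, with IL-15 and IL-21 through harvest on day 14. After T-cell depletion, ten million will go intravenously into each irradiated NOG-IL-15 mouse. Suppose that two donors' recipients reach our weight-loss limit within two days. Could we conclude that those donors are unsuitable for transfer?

Your injection is standardised, but consider what the cells are doing just before it. Living material keeps the state that its last surroundings induced, so a test partly measures those surroundings. Human stem cells, for instance, can become blood vessel progenitors less completely after growth in one medium than in another, despite identical induction. Nobody knows why.

Your cells would arrive still activated by their cytokines. Such cells can cause weight loss within 24–48 hours, probably through interferon-gamma, and some donors are much worse than others. You could therefore discard two usable donors because of how you finished the culture. Removing T cells addresses a later problem.

Withholding all cytokines for the last two to four days can prevent this loss without reducing engraftment. Wash on day 12 and reseed in cytokine-free medium, leaving out even IL-15, and treat every donor alike. Give these mice 0.9 Gy four days before transfer. Results differ between laboratories, so pilot each donor's rested cells beside irradiation-only controls, weighing daily. If the cells still cause losses, extend the rest towards four days, provided viability holds, before rejecting anyone.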